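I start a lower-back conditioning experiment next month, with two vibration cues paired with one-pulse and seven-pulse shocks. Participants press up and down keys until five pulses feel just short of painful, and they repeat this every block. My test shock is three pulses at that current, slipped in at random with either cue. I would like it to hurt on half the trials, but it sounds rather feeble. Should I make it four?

People choose that current while controlling and expecting each shock, then receive it unpredictably among painful ones. It can hurt enough extra to outweigh both your reductions, so even three pulses may hurt on most trials. Don't add a fourth. Pilot the actual sequence, aiming for 50% painful averaged across cues. If you overshoot, try two pulses or a lower target. Those fixes are untested, so pilot again and confirm that seven still hurts. Recalibrating won't cure the bias. If currents and ratings climb together, suspect overcorrection, however much it resembles habituation.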